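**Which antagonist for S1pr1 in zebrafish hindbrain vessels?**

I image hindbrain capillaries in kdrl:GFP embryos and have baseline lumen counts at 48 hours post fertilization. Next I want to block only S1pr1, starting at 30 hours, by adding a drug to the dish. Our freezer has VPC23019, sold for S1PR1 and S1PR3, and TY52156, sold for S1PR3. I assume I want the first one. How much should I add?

Start with TY52156 at 100 µM in the water. Despite its mammalian label, it acts selectively on zebrafish S1pr1. VPC23019 at 50 µM appears to block S1pr1, S1pr2, S1pr3a and S1pr5a, so it cannot isolate your receptor. Even the S1PR2 antagonist JTE013 fails to rescue zebrafish S1pr2 overexpression at 50 µM.

These assignments lack binding data, so check them. Inject each receptor's mRNA separately into one-cell embryos, apply drug or vehicle from 5.5 to 24 hours, and count affected embryos. Keep the drug and dose that rescue only the s1pr1 phenotype.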